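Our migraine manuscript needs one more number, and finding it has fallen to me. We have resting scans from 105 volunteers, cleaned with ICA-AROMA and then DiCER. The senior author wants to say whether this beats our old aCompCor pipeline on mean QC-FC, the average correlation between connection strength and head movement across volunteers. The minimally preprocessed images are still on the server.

One number will not settle this. ICA's random start survives averaging over a cohort, and DiCER amplifies its effect, so mean QC-FC could shift by roughly a tenth and cross zero. I will rerun everyone about ten times with different recorded seeds, verifying that the decompositions change. Each time I will redo tissue regression, DiCER, filtering, connectivity and QC-FC, with all other settings fixed. The manuscript gets the mean and range across runs. If aCompCor lands within that range, we must say that the winner depends on the run.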